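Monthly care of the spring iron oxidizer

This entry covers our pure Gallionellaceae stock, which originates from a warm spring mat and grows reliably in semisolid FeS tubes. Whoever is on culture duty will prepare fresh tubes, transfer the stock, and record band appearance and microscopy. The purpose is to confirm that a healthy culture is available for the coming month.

1. Keep the semisolid format, because this stock is already pure and thriving. The format falls short when enriching from Gallionellaceae-rich mats, leaving the family under a tenth of bacteria. That task calls for liquid over an FeS-free shelf, which gives a large majority at high dilution.
2. Pour the usual plug and overlay, to preserve conditions that suit the strain.
3. Transfer band material aseptically, since cells concentrate there.
4. Confirm cells microscopically, as oxides also form chemically.
5. Retain the parent until growth appears, then continue the normal schedule.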